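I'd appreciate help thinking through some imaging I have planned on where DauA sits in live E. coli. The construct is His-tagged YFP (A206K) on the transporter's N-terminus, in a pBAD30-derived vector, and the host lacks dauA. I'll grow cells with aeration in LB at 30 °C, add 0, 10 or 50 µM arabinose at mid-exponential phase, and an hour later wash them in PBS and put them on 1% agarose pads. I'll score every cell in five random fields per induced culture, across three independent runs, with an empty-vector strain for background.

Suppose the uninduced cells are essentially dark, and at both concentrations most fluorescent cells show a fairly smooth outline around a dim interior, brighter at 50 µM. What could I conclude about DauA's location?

The signal begins as a fusion polypeptide, which can enter the membrane, be cleaved or aggregate before it is imaged. Dark uninduced cells and greater brightness with more arabinose tie the fluorescence to the construct, while the empty vector accounts for autofluorescence. Slow chromophore maturation leaves some recently made molecules unseen after an hour, but that mainly reduces brightness.

Cleavage could separate YFP from DauA, so that the image reported only the tag. However, free YFP has no export signal or membrane anchor and would fill the cytoplasm. If it were a major share of the fluorescence, the interior would be bright. A dim interior is what a membrane label gives, with some contribution from out-of-focus membrane above and below.

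Plasmid expression could also exceed the native level enough to produce aggregates, which collect at the poles and can mimic real localisation. These would appear as bright spots or caps, probably increasing at 50 µM. A smooth outline at both concentrations argues against that, and A206K suppresses clustering through YFP itself. Some misfolded protein could be dark and escape scoring, but it could not create the outline. The remaining limitation is that excess fusion could obscure a small clustered population or saturate a scarce binding partner, which matters only for claims about fine distribution at native abundance.

Washing and mounting are unlikely to move a multipass protein into a different compartment, and scoring every cell in random fields makes the pattern representative of the fluorescent population.

The supported conclusion is that YFP–DauA lies in the cell envelope and is distributed fairly evenly, without obvious polar or septal enrichment under these conditions. Light microscopy cannot separate the two membranes, but DauA's hydrophobic helical transporter structure makes the inner membrane the appropriate assignment. The images do not establish transport activity or exclude clusters below optical resolution.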